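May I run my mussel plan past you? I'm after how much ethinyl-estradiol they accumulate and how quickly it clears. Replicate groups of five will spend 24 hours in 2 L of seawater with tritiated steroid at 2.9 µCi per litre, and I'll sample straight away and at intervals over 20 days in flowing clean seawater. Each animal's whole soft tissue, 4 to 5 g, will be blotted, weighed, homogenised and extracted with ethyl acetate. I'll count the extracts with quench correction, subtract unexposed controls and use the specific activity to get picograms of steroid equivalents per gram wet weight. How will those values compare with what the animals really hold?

Suppose we finish with clean blanks and good quench correction, yet our values are too low. Working backwards, we arrive at the discarded tissue residue, because neither control sees label that never entered the solvent.

What could stay there? Free ethinyl-estradiol is neutral and lipophilic, so it moves readily from homogenate into ethyl acetate, as do its fatty acid esters. Sulfates and covalently bound products extract poorly, but they would need to form a large share of the burden to change our answer. That seems unlikely after 24 hours, since soluble conjugates tend to be excreted and the parent steroid should dominate. A small retained pool could matter proportionally more near day 20, when little else remains.

Could we simply run out of counts? Each tank holds 5.8 µCi, or about 13 million dpm. Even 10% uptake into roughly 22 g of tissue gives about 60,000 dpm per gram, so we can follow a hundredfold decline comfortably.

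We should therefore expect values close to what the animals hold, and slightly low, perhaps by roughly 10 to 20% with thorough, repeated extraction. A steady fractional loss would leave the clearance rate unchanged. They are properly called steroid equivalents, since they include extractable metabolites. Solubilising and counting a few early and late residues, with their aqueous phases, would put a number on recovery. The plan is sound, and we should sample closely over the first two days because unesterified steroid may clear quickly.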